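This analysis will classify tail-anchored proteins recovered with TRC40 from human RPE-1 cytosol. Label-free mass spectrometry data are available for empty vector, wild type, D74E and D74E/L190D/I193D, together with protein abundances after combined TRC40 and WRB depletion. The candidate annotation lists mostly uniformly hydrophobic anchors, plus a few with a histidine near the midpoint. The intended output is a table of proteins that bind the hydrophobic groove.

The anchors with a midpoint histidine need separate treatment. L190D/I193D can retain or enrich golgins with this feature, so requiring loss from that mutant could exclude real clients.

We will flag these anchors before examining intensities. Depletion data will not be used to predict retention, because clients with backup pathways can still require the groove for trapping.

We will add D74E/L190K/I193K and run it alongside the other baits, using ultracentrifuged cytosol without detergent or crosslinker. For each protein enriched over empty vector, we will calculate (client/bait in the mutant) divided by (client/bait in D74E). Increases and decreases will both be examined and confirmed by blot.

Proteins lost with aspartates will be classed as ordinary groove binders. Those retained with aspartates but lost with lysines will be classed as probable charge-sensitive groove binders. Those retained or enriched with both will be listed as possibly using another binding mode.

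The histidine flag rests on just three related golgins with overexpressed bait. Any mechanistic claim will therefore require mutating that residue and repeating the pull-down.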